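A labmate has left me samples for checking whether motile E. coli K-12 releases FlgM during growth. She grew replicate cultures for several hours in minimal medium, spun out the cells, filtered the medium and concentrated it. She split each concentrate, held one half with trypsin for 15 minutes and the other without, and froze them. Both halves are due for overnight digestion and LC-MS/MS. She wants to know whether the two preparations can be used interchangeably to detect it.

The cells were gone before any trypsin was added, and the material is concentrated growth medium. That settles how I should approach it.

I would worry about unequal recovery if washed, living cells had been treated briefly with protease. There, FlgM can show up only in the treated sample, perhaps because trypsin affects export, frees cell-associated protein or changes what survives cell removal. None of that can operate here. Secreted protein accumulated over hours, and both halves came from one pool after filtration and concentration. I expect FlgM in both if it is present at a detectable level, and I can run an ordinary secretome analysis.

First, I will thaw the paired halves together and denature, reduce and alkylate them identically. I will then add fresh trypsin to both, digest overnight, and desalt the peptides without another protein-concentration step that could discard fragments.

Second, I will inject equal fractions of each in random order, with blanks to catch carryover, and search all runs with the same settings and a 1% false discovery rate.

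Third, I will compare FlgM peptides within each pair and across the cultures. The short head start might change missed cleavages a little, but it cannot have added any FlgM. If detection agrees, she can use either preparation for this question. If one half lacks it, I will look at digestion, sample loss and how close the signal is to the detection limit.

Fourth, I will inspect ribosomal proteins and elongation factor Tu, as I would for any spent medium, because lysis during growth can also put proteins outside the cell.

If FlgM is reproducible and those markers are low, I will report it as released into the medium, consistent with its known export. These samples need no additional controls for protease effects on cells.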